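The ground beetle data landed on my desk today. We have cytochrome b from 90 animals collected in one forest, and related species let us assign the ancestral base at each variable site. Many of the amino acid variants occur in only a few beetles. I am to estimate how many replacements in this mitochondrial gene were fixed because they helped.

This gene is fully linked, so sweeps can fix mildly harmful passengers. Nearly fixed variants reveal that leakage, and trimming them tends to exaggerate adaptation.

I will calculate R = non-synonymous polymorphisms/(synonymous polymorphisms + 1), then adaptive replacements = fixed replacements − R × fixed synonymous changes. If R below 15% derived frequency clearly exceeds R at 15–75%, and that middle window gives a positive estimate, I will use every unfixed variant at or above 15%.

An excess of high-frequency replacements without that drop would suggest competing beneficial lineages, favouring 15–75%. Under dominant background selection, both windows could fall far short. I will report both.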